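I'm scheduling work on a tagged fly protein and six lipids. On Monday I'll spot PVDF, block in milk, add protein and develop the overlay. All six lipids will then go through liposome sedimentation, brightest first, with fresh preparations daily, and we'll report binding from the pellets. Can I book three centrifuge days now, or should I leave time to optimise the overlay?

Your membrane receives a coating before it receives the probe, and covered targets can pass for absent ones. In lipid overlays, blocking first can weaken or erase a spot, probably because bulky proteins shield the head groups. That is the reason for putting dried membranes straight into blocker already mixed with test protein.

To mislead you, though, a faint spot would have to exclude a lipid or count as evidence against binding. Yours does neither, because all six go into sedimentation, which supplies the answer without any blocked membrane. Masking may well occur, but at worst it moves a true partner from the first day to the third.

Book the three days now, run Monday's overlay with your usual blocking step, and take two lipids per day.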